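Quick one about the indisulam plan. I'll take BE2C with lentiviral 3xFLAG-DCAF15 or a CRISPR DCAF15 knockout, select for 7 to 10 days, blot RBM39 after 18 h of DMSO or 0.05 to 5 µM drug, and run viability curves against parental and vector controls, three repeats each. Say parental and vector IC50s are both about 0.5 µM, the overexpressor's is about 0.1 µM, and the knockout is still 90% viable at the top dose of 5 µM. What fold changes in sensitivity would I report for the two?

Fold change comes from the ratio of IC50s. For the overexpressor, 0.5 µM divided by 0.1 µM gives five, and agreement between parental and vector cells argues against an effect of transduction or selection. The knockout has lost only 10% viability at 5 µM, so its IC50 lies beyond the tested range, and 5 divided by 0.5 supplies only a lower bound.

Altered starting RBM39 could contribute if DCAF15 controlled its normal turnover. However, efficient recruitment depends on indisulam, and RBM39 regulates its own expression, so baseline differences should be small. Explaining shifts of fivefold and more than tenfold would probably require severalfold changes in abundance, which the DMSO lanes would show. Residual protein after editing is also a minor concern, since 7 to 10 days allows several divisions, and 90% viability leaves little room for a sensitive subpopulation.

The overexpressor should be reported as about fivefold more sensitive (IC50 about 0.1 versus 0.5 µM), and the knockout as more than tenfold less sensitive (IC50 above 5 µM, not reached, with 90% viability at that dose). The knockout's true shift may be much larger, but an IC50 should not be extrapolated from its nearly flat curve.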